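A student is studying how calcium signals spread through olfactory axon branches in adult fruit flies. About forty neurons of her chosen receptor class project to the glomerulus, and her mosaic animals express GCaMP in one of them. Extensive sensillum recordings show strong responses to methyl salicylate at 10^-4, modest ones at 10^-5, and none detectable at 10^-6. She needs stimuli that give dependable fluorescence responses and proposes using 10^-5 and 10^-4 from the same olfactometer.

**Question 1. When can terminal imaging detect a stimulus that single-neuron recordings miss?**

It can do so when many labeled, similarly tuned axons contribute to one measured region. Their small responses add while their independent fluctuations partly cancel. Detectability is at best d′ = Δr√N/σ, where Δr is the rate increase, N is the number of axons measured, and σ is the trial-to-trial standard deviation of one neuron's rate.

**Question 2. What value of N applies to her preparation?**

N is one. Forty axons arrive, but only the one containing GCaMP contributes a calcium signal. Her microscope therefore samples a single neuron, just as her electrode does, and adds optical noise. There is no pooling gain to make 10^-6 a promising stimulus.

**Question 3. How should she proceed?**

She should follow her proposal, because the spike data are a sensible guide here. She should present 10^-5 and 10^-4 with solvent controls, measure ΔF/F in the labeled branches, and average repeats within each fly. A long series of weaker dilutions would contribute little to her aim.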